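The DNA-editing enzyme APOBEC3H haplotype I, made in Sf9 insect cells with a glutathione S-transferase (GST) tag, is active on glutathione beads but shows no detectable activity after elution. Testing only the eluate, as is usual, would wrongly suggest an inactive enzyme. The cause is unknown, and the eluate could simply contain too little enzyme or an inhibitory buffer.

Assay this fusion on washed beads. This reveals its conversion of cytosine to uracil, though how much native activity it retains isn't established. Bound enzyme also loses activity over time at 4°C, so use the beads fresh.

1. Make a 50% bead slurry in 100 mM Tris pH 7.5, 100 mM NaCl, 10% glycerol, 1 µM ZnCl₂ and 5 mM DTT.
2. Add fluorescent single-stranded DNA containing one cytosine, preceded by thymine, to 100 nM. Incubate for two hours. As a starting point, try 18 µL of slurry with 2 µL of 1 µM DNA at 37°C.
3. Treat with uracil DNA glycosylase and then mild alkali to cut the edited DNA. Look for the shorter product on a denaturing gel.

Include beads carrying the inactive E56A mutant to detect contaminating activity, and uracil-containing DNA to confirm that detection works.

To check whether your eluate is usable, split a fresh batch and elute half. Match enzyme amounts on a stained gel, improving recovery first if the eluate holds little protein. Then assay beads and eluate at the same time, both in the step 1 buffer. If the eluate is active, use it under those conditions. If only the beads are active, stay with fresh beads. If neither is active, check the buffer, preparation and detection step before calling the enzyme inactive.

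Elution is appropriate when activity is irrelevant, as in immunoblotting. It also works for Strep-Flag-tagged haplotypes I and II from human 293T cells. Both are active after elution from Strep-Tactin resin with 2.5 mM desthiobiotin, giving a workable route to soluble enzyme. Haplotype I accumulates to lower levels in these cells, so concentrate it before comparing the two. At equal amounts, their activities are similar.

Whether the loss depends on the release method, such as glutathione or tag cleavage, isn't established. Nor is whether it extends to GST fusions from other hosts, or to those of other haplotypes or APOBEC enzymes. In those cases, keep some fresh beads and assay them alongside the released protein before deciding that the enzyme is inactive.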